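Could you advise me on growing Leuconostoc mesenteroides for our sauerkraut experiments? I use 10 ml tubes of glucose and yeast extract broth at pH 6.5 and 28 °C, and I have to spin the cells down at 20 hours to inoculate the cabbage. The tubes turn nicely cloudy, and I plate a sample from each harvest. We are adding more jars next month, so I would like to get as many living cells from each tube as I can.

Your cells sour their broth, and cloudiness hides any that then die. Set up equally inoculated tubes at pH 6.5, 7.5, 8.5 and 9.0, deliberately going far past the growth optimum. Plate at 20 hours, repeat on two more days, and use the pH that leaves the most survivors. The range is wide because tolerance can be surprising: Haemophilus influenzae thrives in supplemented brain-heart infusion begun at 9.0, roughly quadrupling its 18-hour viable count over 7.5. Leuconostoc may stall at the upper end, so let your own plates decide.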